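Switching off proofreading is the purpose of a standard mutation in the enzyme that joins isoleucine to transfer RNA. Yet it can also make the joining severalfold slower, and nobody knows why. An investigator who assigns every kinetic change to proofreading will overrate it.

Deleting a protein's final residue is meant to test that residue's contribution to binding a 14-3-3 partner. In cells, binding can seem to vanish, although a synthetic, fully phosphorylated tail binds only moderately less well. The deletion also hinders addition of the phosphate that the partner recognizes.

In both cases, the readout combines an intended loss with an unintended one.

Exercise.

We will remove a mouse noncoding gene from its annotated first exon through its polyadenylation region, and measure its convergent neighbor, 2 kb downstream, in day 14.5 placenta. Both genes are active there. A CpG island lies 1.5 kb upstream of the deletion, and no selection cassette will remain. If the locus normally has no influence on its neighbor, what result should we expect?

Solution. Answering "no change" assumes that the edit is more selective than either mutation above. Loss of the RNA corresponds to lost proofreading or weakened contact, while loss of termination corresponds to slowed joining or poor phosphorylation. The island hints at an unannotated start that will survive. If it fires, expect a mutant-only transcript heading into the neighbor on the opposite strand. This may lower the neighbor's mRNA, making an irrelevant locus look like an activator. The analogies cannot supply that direction. It rests on limited evidence, with causation untested and no typical size known.

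Because a deletion can spare promoters while removing terminators on both strands, interpretation must begin with stranded coverage. Plot uniquely mapped placental reads from each genotype across the entire interval, including the upstream neighbor even if it is divergent. Locate the true wild-type starts and ends, then check whether mutant signal dies away before reaching either gene. Where it persists, confirm a continuous RNA with long reads, and withhold any claim about normal regulation.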